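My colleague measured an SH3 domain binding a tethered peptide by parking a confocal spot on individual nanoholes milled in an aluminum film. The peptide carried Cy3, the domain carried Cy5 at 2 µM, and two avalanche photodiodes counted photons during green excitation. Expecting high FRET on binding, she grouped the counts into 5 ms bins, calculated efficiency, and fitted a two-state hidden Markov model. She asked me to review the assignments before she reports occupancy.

Red counts from such a hole arise both from energy transfer in the complex and from labeled protein adhering to the surrounding surface, which emits even under green illumination. Transfer takes photons away from the donor, whereas adhesion leaves the donor alone. These holes are zero-mode waveguides, and reading them with photodiodes changes none of this.

Her efficiency calculation discards that distinction. With the metal quenching Cy5, true binding may read only about 0.55, and stray light worth roughly 40 percent of the unbound donor signal puts an empty peptide halfway there. The model can then report false visits and bridge the gaps between real ones, making occupancy too high.

I recommend reassigning the bins from the separate channels.

1. Remove background and donor bleed-through to obtain acceptor A and donor D. Red drift over a level donor reveals sticking.
2. Mask donor blinks and bleaching, recognizable as falls to background, beneath the bound level. Total counts are a poor guide because stuck protein inflates them.
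3. For each hole, define D0 as the median of the high donor plateau.
4. Evaluate **M = A × (D − D0)²** for every bin. This is the essential change, since red light without a donor drop now scores almost nothing.
5. Give each trace a single threshold, starting at one eighth to one quarter of its bound M and staying above baseline noise. Bins above it are bound. Do not pool raw scores, which grow with the cube of brightness.
6. Plot the calls over both channels and look for opposite steps at each boundary.

She should confirm that D0 is steady and that donor drops are clear in such short bins. M serves only to classify, and its support is limited to example protein–RNA traces. A nonbinding peptide with 2 µM labeled domain should give virtually no events, whereas a buffer-only control cannot test for sticking.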